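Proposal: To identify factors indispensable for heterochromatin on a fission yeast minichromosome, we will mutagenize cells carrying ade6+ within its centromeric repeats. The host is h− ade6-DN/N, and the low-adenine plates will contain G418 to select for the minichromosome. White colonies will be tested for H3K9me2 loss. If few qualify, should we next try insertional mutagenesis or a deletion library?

Review: Minichromosome loss would normally confuse color scoring, but your continuous selection keeps cells that lose it from forming colonies.

Both alternatives change the source of mutants while retaining an untested picture of what a hit looks like. Where host genotype influences a readout, full loss of function may look intermediate, and every new library will lose its best candidates at the same filter.

At the chromosomal otr1R::ade6+ reporter, clr4∆ is almost white with ade6-m210 but can remain distinctly pink with your host's allele. Paler colonies there can have chaperone or transcription defects, or a silenced pigment gene, while retaining heterochromatin. I suspect that your screen could likewise discard real hits as weak ones. However, the allele effect is unexplained, laboratories report mixed results, and your reporter site differs.

Test this before changing libraries. Delete clr4 in your exact strain and plate it beside the parent on the screening medium, for example for four days at 30 °C. If it is white, your criterion stands. If it is pink, rescreen for that shade, set near-whites aside, and confirm candidates by H3K9me2 ChIP at the reporter, dg and tlh.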